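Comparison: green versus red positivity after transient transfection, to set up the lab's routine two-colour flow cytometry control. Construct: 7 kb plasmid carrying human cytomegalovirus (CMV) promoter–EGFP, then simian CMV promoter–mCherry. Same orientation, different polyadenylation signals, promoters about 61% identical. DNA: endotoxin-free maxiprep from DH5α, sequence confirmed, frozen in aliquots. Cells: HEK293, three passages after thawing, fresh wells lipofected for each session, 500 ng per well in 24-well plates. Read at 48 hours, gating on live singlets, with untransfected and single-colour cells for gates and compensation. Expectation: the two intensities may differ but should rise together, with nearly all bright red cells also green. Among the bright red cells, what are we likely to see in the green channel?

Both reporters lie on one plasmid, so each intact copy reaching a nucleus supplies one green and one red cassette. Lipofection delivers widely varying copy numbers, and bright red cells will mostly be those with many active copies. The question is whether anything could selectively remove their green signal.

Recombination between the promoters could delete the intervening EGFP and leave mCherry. Their modest identity does not exclude this. The pair can recombine during adenovirus propagation, although that knowledge is purely empirical and rests on little evidence. The deciding issue is therefore whether deleted molecules could become common under the conditions described.

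The plasmid is propagated only in DH5α, which is recA deficient, and the resulting DNA has been sequence confirmed. Each session draws on frozen aliquots and ends at 48 hours, with no rounds of viral replication to generate and enrich variants. The passage number describes untransfected cells and has no bearing on the construct. Sporadic rearrangement after delivery would affect individual copies, leaving many others to supply EGFP in a bright cell.

Selective loss of the green signal by other routes is also unlikely. Human CMV is highly active in HEK293 cells, two days allows both proteins to accumulate, and autofluorescence matters mainly at low expression. Single-colour controls correct spillover, while live singlet gating limits artefacts from dead cells and aggregates.

Nearly all bright red cells should therefore be green as well, with correlated but possibly unequal intensities and apparent single positives mostly confined to the dim end. No change to the plan is needed.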